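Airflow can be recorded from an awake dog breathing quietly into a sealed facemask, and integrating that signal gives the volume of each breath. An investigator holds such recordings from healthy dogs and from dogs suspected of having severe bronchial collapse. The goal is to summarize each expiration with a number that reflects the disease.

Severely affected dogs tend to exhale quickly at first and very slowly afterward. Since volume moved equals flow times elapsed time, the slow phase occupies little of a flow-volume loop, which may lack scooping. A useful index must therefore weight every moment equally.

Plot the volume awaiting exhalation, V(t), against time until the next sustained inspiration. Dividing its area by the enclosing rectangle gives 100 × ∫V(t)dt / (tidal volume × expiratory time). Constant flow draws a triangle, giving 50%. Early emptying with a long tail keeps V(t) low for most of expiration, giving far less.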